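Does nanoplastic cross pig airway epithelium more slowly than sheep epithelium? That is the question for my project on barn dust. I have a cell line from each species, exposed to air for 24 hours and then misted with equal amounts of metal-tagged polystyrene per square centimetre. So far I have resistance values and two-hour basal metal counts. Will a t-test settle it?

A t-test cannot separate the epithelium from the fluid covering it. Your lines may accumulate severalfold different depths, and deeper fluid spreads particles through more volume and over a longer path.

Just before misting, draw off the fluid from unwashed spare cultures. Multiply microlitres per cm² by ten for micrometres, then add the mist's depth. Under about 10 µm, use confocal microscopy. Afterwards, count metal separately in surface rinses, cells and basal medium, early and next day.

This concern rests on limited work with gold, so check whether matching depths removes any lag before claiming a cellular difference.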